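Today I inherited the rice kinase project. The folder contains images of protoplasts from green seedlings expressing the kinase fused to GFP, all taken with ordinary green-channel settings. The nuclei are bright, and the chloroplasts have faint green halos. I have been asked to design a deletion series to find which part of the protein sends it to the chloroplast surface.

Before ordering primers, I need to establish that those halos are GFP. I'll book lifetime imaging and compare their green decay with the nuclear GFP and the chloroplast interiors. I expect about 2–3 ns in the nucleus and probably less inside chloroplasts, though my measured values will decide. Failing that, I can unmix spectra using GFP and untransfected chloroplasts.

My instinct says that chlorophyll is red and a halo means a membrane protein. But chloroplast autofluorescence can produce exactly this green outline. If that is the source, every deletion will keep its halo, and I'll spend months hunting a targeting region that may not exist.

I can't predict the background in rice, so I'll include mock-transfected cells at the same power, gain and contrast. I'll also scan wavelengths, trying 482 nm with 525–542 nm detection first. Halos that fade while nuclei stay bright, or lack GFP's lifetime, go down as autofluorescence. If they are GFP, I'll use markers to check for surrounding cytosol and membranes before designing deletions.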